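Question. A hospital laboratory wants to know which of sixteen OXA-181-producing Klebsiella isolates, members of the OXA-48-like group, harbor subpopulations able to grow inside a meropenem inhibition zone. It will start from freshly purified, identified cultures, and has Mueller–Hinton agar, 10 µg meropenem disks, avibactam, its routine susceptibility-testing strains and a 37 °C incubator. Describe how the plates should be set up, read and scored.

Model answer. Mixed cultures are the familiar worry with colonies inside a zone, but these inocula will be freshly purified and identified.

The harder issue is that a test built for the thriving majority is being used to find a rare, stressed minority. Anything that starts late or advances slowly is indistinguishable from a failure if judged when the robust cases are ready. Frog eggs making the channel polycystin-2 illustrate this: they seem electrically silent after the customary few days, yet give currents after a week.

Here the lawn is ready overnight, while survivors near the disk may still be too small to see. Routine timing would wrongly clear some isolates. In OXA-48-like producers, those colonies can take until 40 hours to show.

Give each isolate a meropenem disk and another containing 10 µg meropenem plus 5 µg avibactam, and run a susceptible strain alongside. At 18–20 hours, measure diameters for susceptibility categories, count colonies and take photographs. A clear zone is undetermined at this stage. Return every plate to the incubator until 40 hours. Clear control and combination zones would then argue against simple drug decay, while growth in the susceptible strain's zone means repeating the run. Score same-species colonies at either reading as positive, and reserve screen-negative for zones still clear at the second.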